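Spare capacity conceals damage until enough is asked of a system. Cells short of SEC23A, which helps export proteins, deliver modest amounts of cargo nearly on time, probably through a relative's help. The delay becomes clear in cells producing large amounts.

Steroid-weakened zebrafish muscle also looks sound under the microscope, probably because resting larvae swim so little. A brief warm spell that drives swimming reveals its tendency to tear. In both cases, detection depends on demand.

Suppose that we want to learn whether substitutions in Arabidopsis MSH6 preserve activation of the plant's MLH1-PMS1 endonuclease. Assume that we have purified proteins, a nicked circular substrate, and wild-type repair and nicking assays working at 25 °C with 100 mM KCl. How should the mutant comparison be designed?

The available recipe offers a single, possibly slack, test, which could leave partial damage unexposed. A substituted MSH6 is like the depleted cell or weakened fibre, and low salt may be its light workload. We would then count harmful substitutions as neutral.

In yeast, an endonuclease activation defect can be invisible at 100 mM KCl and pronounced at 140 mM, even though the low-salt repair requires incision. With evidence from just one mutant, a plant equivalent is only suspected.

First test wild type between 100 and 140 mM total KCl, including carryover from stocks. Then compare every mutant with it at 100 mM and the highest concentration preserving wild-type activity. Hold those totals identical in repair and nicking assays, and require a pass at both before provisionally calling a mutant proficient.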